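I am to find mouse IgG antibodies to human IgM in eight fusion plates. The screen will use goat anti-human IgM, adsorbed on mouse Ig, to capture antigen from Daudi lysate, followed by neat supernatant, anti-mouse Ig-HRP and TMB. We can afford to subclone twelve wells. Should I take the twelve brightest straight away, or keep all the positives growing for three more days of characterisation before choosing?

Ranking by brightness assumes that there is only one way to stay on the plate, yet each sample meets the capture layer as well as the target. A detector that sees every antibody class reports whatever either layer holds. Adsorption helps only against things that were well represented in the adsorbent.

Mouse Ig is mostly IgG, so the goat antibodies that recognise features common to human and mouse μ chains probably survive it. They could hold any mouse IgM, and my twelve places might all go to clones that recognise nothing in the well.

I'll take the extra days, because even an adsorbed anti-human IgM coat can give a strong signal that means only "secretes IgM". I'll add parallel plates developed with protein G-HRP, which ignores mouse and human IgM. These need F(ab')2 capture antibody, since protein G binds whole goat IgG. The anti-mouse Ig plates stay, to catch weak IgG hits. Then I'll isotype the positives and repeat them without lysate, giving the subcloning places first to wells that need lysate and score with both detectors.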